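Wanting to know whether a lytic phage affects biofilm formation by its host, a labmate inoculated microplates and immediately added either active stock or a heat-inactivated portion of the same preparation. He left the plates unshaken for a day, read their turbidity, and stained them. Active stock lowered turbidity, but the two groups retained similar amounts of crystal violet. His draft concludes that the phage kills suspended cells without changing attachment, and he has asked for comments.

It is customary to treat inactivated stock as zero effect, and the weakness is that this stock can stimulate biofilm by itself. His matching groups could mean that neither addition changed attachment, or that both increased it. In a removal assay, the same raised baseline would credit the phage with too much clearing.

He should repeat the experiment with a third group given plain medium, matching the added volume throughout and diluting both stocks identically. Within each independent repeat, call the blank-corrected means P for active stock, H for heated stock, and U for medium. The main result is 100 × (P − U) / U. Beside it belongs 100 × (H − U) / U, presented as a separate treatment effect.

Reports on heated stock are inconsistent, so his conclusion may survive. He can find out by seeing whether H/U is close to one. If P and H both clearly exceed U, the draft should say that both preparations stimulate biofilm. That would be compatible with the lower turbidity, because phage can kill suspended cells while attached biomass rises.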